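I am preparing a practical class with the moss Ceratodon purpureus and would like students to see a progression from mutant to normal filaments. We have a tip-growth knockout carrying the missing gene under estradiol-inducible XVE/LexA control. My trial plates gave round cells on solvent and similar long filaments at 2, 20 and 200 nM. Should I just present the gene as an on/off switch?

Calling it a switch could hide a progression lying wholly below your lowest dose. In moss, twofold steps under 1 nM can separate developmental states. Pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM plates, plus 1 µM to check the plateau. If 1 µM adds rescue or expression, titrate between 1 nM and 1 µM. Choose classroom doses by cell shape, since RT-qPCR may not resolve them. This range comes from limited Physcomitrium evidence, so try it beforehand and recentre in twofold steps if necessary.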